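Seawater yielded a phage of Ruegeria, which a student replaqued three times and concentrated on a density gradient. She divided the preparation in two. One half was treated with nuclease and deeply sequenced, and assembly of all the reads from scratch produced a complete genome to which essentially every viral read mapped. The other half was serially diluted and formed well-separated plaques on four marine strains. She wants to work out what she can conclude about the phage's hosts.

Plaques can come from any phage in the inoculum, so a stock's host list combines those of its members. Lookalike phages can stay together through replating and gradients, which leaves the number of members uncertain in an unsequenced stock.

Each member, however, contributes its own DNA to the reads. Here, one genome explains essentially all viral reads from the preparation that was plated. The number of members is therefore one, within the detection limit, and the stock's hosts are that phage's hosts. She can report all four without further tests for a mixture.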